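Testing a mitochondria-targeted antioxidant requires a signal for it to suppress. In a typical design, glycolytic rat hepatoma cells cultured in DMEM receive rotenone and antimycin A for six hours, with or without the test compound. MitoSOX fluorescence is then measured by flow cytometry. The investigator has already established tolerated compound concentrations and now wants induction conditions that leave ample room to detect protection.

The assay window can depend more on glucose than on inhibitor dose. Glucose-fed cells may hardly respond, and starvation alone adds little, whereas inhibition during starvation can increase fluorescence sharply. Therefore, wash the cultures twice and treat for 4–6 hours in glucose-free DMEM with dialyzed serum, using 0.5 µM rotenone and the lowest effective antimycin A concentration (test 1–10 and 100 µM). Reports are mixed, so before testing compounds, verify the pattern in viable cells by measuring inhibitor and vehicle samples in both media.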